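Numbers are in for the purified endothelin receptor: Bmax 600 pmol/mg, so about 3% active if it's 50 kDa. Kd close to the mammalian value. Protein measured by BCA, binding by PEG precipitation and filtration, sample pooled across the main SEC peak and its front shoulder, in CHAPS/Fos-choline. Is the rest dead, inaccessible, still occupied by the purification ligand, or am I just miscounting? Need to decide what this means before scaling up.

My bet is that much of it really is inactive, with undercounting making it look worse. Your arithmetic is right (20,000 pmol/mg would be fully active), but the normal Kd only describes the molecules that bind. I'd hold off scaling up and check these in order:

1. Misfolded or aggregated receptor is likeliest, given the Fos-choline and front shoulder. Measure binding per mg across individual SEC fractions. If the main peak is much better, pool narrowly. Check your detergent ratio too, since a little CHAPS can preserve binding, but an excess over Fos-choline can give oligomers that still bind. With Fos-choline-14, 0.1% of each is a starting point to test on your receptor. If all fractions stay poor, try DDM/CHS or LMNG/CHS.
2. PEG filtration may miss receptor. Compare it with a desalting spin column on the same sample, and confirm that binding scales with protein and has plateaued with time.
3. Purification ligand may remain bound. This moves to first place if it was endothelin, which dissociates extremely slowly and can lower Bmax without shifting Kd. Compare with a small prep made without ligand or with a reversible antagonist.
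4. BCA counts contaminants and responds to some lipids and reductants. Check against gel densitometry or A280, though this alone is unlikely to explain thirtyfold.

Inaccessibility is unlikely in detergent, except within aggregates.

The most direct test is to pass ligand-free receptor over excess biotinylated endothelin on streptavidin beads and measure the fraction depleted, against beads alone. High capture means you're undercounting. If only a few percent binds, change detergent or add ligand affinity purification before scaling.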